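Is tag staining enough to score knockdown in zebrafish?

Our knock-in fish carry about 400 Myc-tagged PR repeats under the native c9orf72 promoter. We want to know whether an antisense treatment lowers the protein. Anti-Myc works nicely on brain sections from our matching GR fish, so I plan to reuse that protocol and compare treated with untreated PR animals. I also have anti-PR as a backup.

Even untreated fish may look blank. In mice, long polyPR at endogenous expression can escape both antibodies in sections while matched polyGR stains. Evidence is sparse, so check your fish against wild type first.

Establish expression by quantitative RT-PCR from a shared upstream exon junction into Myc. Then sonicate unfixed brains in RIPA with 2% SDS and run a sensitive PR sandwich immunoassay on the cleared lysate, with wild-type and GR controls. If only lysate shows the protein, measure knockdown there. Blank sections would not demonstrate clearance.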